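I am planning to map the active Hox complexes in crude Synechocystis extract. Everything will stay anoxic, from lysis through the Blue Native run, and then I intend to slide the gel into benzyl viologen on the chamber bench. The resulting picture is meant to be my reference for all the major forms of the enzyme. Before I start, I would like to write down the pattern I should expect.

I should make my reference under 100% H2, safely sealed and vented, using 1 mM methyl viologen and, separately, 1 mM benzyl viologen. There I expect prominent bands near 210, 165 and 140 kDa. On the chamber bench I expect only the lower two, probably because hydrogen is too scarce for the largest to stain. That would prove activity but leave my map incomplete. To see whether gas matters for my sample, I'll also stain a benzyl viologen duplicate in the chamber, keeping extract, load and time identical.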